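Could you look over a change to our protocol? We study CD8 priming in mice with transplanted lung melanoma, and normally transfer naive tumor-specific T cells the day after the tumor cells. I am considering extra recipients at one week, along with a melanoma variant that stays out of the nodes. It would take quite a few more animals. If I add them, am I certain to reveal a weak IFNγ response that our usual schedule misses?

No. Results differ between labs, and your model may lack the defect. The additions are still worthwhile, because established nodules can activate CD8 cells yet yield few IFNγ producers in tumor-free nodes, and next-day transfers can conceal that. Your variant helps separate tumor age from invasion.

Keep day 1 as a positive control. Five days after each transfer, measure division, IFNγ and nodal tumor separately. If day 7 cells make IFNγ equally well, conclude that the defect is absent at that stage. If they divide but make little, base your priming conclusions on established tumors.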